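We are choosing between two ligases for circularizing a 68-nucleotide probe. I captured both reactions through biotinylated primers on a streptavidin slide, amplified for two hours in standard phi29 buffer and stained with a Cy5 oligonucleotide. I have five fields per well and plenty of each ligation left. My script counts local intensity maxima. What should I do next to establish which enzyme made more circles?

Repeat the slide with 15% PEG 4000 in the amplification before ranking the enzymes. Standard buffer lets products sprawl on this glass, so your script can find several maxima in one product and none in a faint neighbor. PEG makes each captured circle appear as approximately one bright, round dot, which compaction oligonucleotides do far less well.

Capture equal portions of both ligations in fresh wells. Give each well 15 µl of 50% PEG 4000 premixed with 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of phi29 (10 U/µl) and 27.75 µl of water. Keep the slide sealed and humid at 37 °C for two hours, wash twice, and stain and image as before.

Your slides may have a different optimum, so also try 0, 10 and 20%, looking for the most numerous, brightest and roundest dots. Confirm that counts fall in proportion to dilution. Then compare the ligases by mean count, provided digital PCR of input and unbound circles shows similar capture for both.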